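A reaction that stops when a protein is omitted is easily read as needing that protein's chemistry. Yet the truncated ligase HUWE1 can build ubiquitin chains with an E2 carrier protein that cannot carry ubiquitin, while making none without it. How is unknown. Omitting a component tests everything about it at once, whereas disabling one function tests that function.

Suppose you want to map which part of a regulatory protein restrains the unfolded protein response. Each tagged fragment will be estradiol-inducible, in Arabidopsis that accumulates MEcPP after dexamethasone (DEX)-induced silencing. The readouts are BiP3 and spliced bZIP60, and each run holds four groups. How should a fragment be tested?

Omitting estradiol, like omitting the E2, takes away a whole substance when only one of its activities interests you. The counterpart of the disabled E2 is estradiol in a plant where it has no fragment to induce. Limited evidence shows that it can still lower both markers there, despite normal silencing and MEcPP. Without that control, every fragment could appear active, and the map would mean nothing.

1. From the first run, include the parental silencing line given both inducers, dropping unstressed baselines to make room.
2. Treat parent and fragment line with DEX plus either estradiol or its vehicle.
3. Apply estradiol after germination, at the lowest dose and shortest exposure that reliably induce the fragment.
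4. Calculate Ct(reference) − Ct(marker), and score a fragment as restraining only if estradiol lowers this significantly more than in the parent.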